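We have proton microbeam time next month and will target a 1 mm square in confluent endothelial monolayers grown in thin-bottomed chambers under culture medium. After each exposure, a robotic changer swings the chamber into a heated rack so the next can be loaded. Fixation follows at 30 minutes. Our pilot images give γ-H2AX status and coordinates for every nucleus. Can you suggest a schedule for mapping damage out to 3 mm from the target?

Budget for chambers to remain on a heated, stationary stage for the full 30 minutes, even though this cuts throughput. A robotic changer stirs medium just as carrying does. Bystander cells seem to renew the signal as they pass it along, using messengers that build up in the unstirred fluid over them. Swinging the chamber probably dilutes that supply and can reduce damage far from the target.

1. Scan the beam rather than the stage if possible. Leave the medium undisturbed and fix before unloading.
2. Send additional chambers through the changer, matching temperature and fixation time.
3. Give both schedules beam-off shams. Changer shams alone are insufficient, because they contain no radiation signal to dilute.
4. Verify the field position, bin nuclei by distance from its edge, and subtract the appropriate sham's percentage of positive nuclei.
5. Calculate stationary excess minus changer excess in a predefined outer band.

Evidence for this bias is slight, and its size on your instrument is unknown. Use the changer routinely only if the difference and its uncertainty are acceptably small.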